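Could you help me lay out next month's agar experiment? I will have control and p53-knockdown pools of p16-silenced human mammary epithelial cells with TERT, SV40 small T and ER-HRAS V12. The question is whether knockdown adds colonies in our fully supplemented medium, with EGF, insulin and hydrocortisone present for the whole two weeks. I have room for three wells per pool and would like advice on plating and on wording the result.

Use the ordinary, continuously supplemented assay. It misleads when someone wants to know whether p53 can restrain these cells at all, since controls grow many colonies and leave little for knockdown to add. That question calls for a three-day delay in the supplements. Yours is specifically about fully supplemented medium, so a delay would answer something you did not ask.

Verify the knockdown on a Western blot, then plate both pools in triplicate on the same day. Each well needs a 2 ml base of 1% agar, followed by 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. Add 1 ml of DMEM overlay with 500 nM 4-hydroxytamoxifen. Supply 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone from the outset, refeed both pools identically with inducer and supplements, and count at two weeks.

Expect plenty of colonies in both groups and little gain from knockdown. Go ahead as planned, and report the difference as the effect of p53 knockdown under continuous supplementation.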